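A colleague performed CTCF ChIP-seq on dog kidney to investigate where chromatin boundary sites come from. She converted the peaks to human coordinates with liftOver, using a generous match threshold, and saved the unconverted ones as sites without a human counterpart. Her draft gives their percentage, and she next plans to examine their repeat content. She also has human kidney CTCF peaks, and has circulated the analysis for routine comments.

The unconverted set needs another test before it can carry that label. Her generous threshold helps peaks that are partly covered by the chains, but does nothing for peaks that the chains omit. Every alignment pipeline loses some real matches during anchoring and filtering, and different pipelines lose different ones. Her percentage is therefore probably too high, and the repeat analysis would include many alignable sites.

I recommend the following revision.

1. Add an independently constructed multispecies alignment containing dog and human, such as Ensembl's mammalian EPO. Avoid any built from the chains she has already used, and bring all coordinates onto matching assemblies.
2. Record which peaks liftOver places at minMatch 0.1.
3. Record which of the full set have at least one base opposite a human base, rather than a gap, in EPO.
4. Treat a peak as non-alignable only if both searches fail. This is the essential change. The fraction is 1 − (A + B − C)/N, where A and B are the two success counts, C is the shared count, and N is the total.
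5. Separate the alignable peaks into conserved and unbound according to overlap with human CTCF peaks, keeping both apart from the double failures.
6. Tabulate placements by both sources, each alone, and neither. Finding the same mapping rate in EPO would not confirm her original list.
7. Since combining sources accumulates errors, check agreement between shared placements, examine gene order around some rescued peaks, and repeat the downstream analysis demanding more aligned bases.

She should be prepared for perhaps half of her list to move, although that expectation has a narrow basis and cannot serve as a correction factor. What remains should be called "not alignable by either method". Without a second source, she should write "not mapped by liftOver" and note the probable overestimate. A comparison of conserved with non-conserved binding would probably be affected much less, but her question concerns the non-alignable group itself.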